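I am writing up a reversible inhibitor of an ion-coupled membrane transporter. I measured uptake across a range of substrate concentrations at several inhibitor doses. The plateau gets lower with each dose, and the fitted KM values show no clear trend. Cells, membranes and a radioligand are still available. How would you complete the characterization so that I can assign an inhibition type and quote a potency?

Your priority is to find out whether IC50 changes with substrate. A lower plateau with a steady KM suggests pure noncompetitive inhibition, but KM intervals from suppressed uptake can span fivefold and mask a decline. Where the return step limits cycling, substrate shifts transporters inward. An inhibitor preferring that state can then be about threefold more potent at high substrate.

1. Run complete inhibition curves in parallel at one twentieth of KM, at KM and at five times KM. Stay within linear uptake. Copy the preincubation used for your saturation curves, because earlier exposure to substrate may alter the shift.

2. Calculate R = IC50(low)/IC50(high), including a confidence interval. At these concentrations, competitive inhibition predicts about 0.2, pure noncompetitive predicts 1, and uncompetitive predicts about 20. Values between these suggest mixed binding.

3. Fit 1/IC50 = (1 − θ)/Kic + θ/Kiu, where θ = [S]/(KM + [S]). Quote Kic for the resting transporter and Kiu for the saturated one. They are apparent constants, and turning them into conformational affinities takes a transport cycle model.

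4. For each dose, take the remaining fraction of Vmax, f, and predict KM relative to control as f + (1 − f)Kiu/Kic. An interval covering both this value and 1 cannot separate the mechanisms. If it excludes the prediction, look into equilibration and protocol differences.

5. Displace your radioligand in sodium and in potassium buffer, provided potassium favors your transporter's inward state. In potassium, expect outward-preferring compounds to weaken roughly tenfold, mixed ones to change little, and uncompetitive ones to strengthen roughly tenfold.

6. Plot reciprocal radioligand binding against inhibitor at several substrate levels. Parallel lines mean mutually exclusive binding, which is possible even with uncompetitive transport inhibition.

The empirical magnitudes rest on very few compounds at one transporter. Different rate-limiting steps or ion gradients may remove the effect, so let your own R determine the label.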